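Optical density is meant to track bacterial growth: more cells let less light through. In brown wood hydrolysate, however, bacteria can also lighten the liquid, probably by degrading some of its components. Fading offsets cloudiness, so a growing culture may look stalled. A cell-free blank misses this because nothing in it causes the fading.

Whenever two things contribute to one optical reading, changes in either get assigned to the one being studied.

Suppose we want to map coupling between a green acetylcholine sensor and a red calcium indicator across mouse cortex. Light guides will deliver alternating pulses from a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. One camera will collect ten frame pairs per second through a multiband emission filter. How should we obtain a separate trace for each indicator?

Like the density reading, each red frame is a total. Red fluorescence corresponds to the cells, and any green fluorescence to the changing liquid. A green contribution would dilute fractional calcium changes and put shared fluctuations in both traces, exaggerating instantaneous coupling.

Green indicators barely absorb at 565 nm, but this type of LED has a second peak near 425 nm, which can pass a narrow filter outside its blocking range and excite them. Unlike the medium's colour, this background can be stopped at its source.

Add a 450-nm longpass to the 565-nm excitation path, and image a green-only specimen with and without it. A drop beyond ordinary transmission loss reveals the leak, whose size must be measured on each rig. Only with clean red frames should you calibrate red fluorescence entering the green frames and, if it matters, subtract it.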